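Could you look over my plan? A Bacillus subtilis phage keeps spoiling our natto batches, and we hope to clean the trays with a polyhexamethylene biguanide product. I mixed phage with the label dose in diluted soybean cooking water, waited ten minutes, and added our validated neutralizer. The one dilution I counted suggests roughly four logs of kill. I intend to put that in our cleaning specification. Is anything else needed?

First, repeat the test at 2, 10, 20 and 30 minutes, calculating separate titers from consecutive tenfold dilutions. This biguanide can clump live phages so that many make one plaque, which neutralizer validation cannot detect. Evidence is limited, so check your own phage.

If dilutions repeatedly disagree beyond counting error, or titers repeatedly rebound beyond a water control's scatter, report kill as unquantifiable, with aggregation suspected. Quote the highest well-supported titer from ten minutes onward as minimum survival. If everything agrees, claim only reduced plaque-forming units until electron microscopy shows damaged particles.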